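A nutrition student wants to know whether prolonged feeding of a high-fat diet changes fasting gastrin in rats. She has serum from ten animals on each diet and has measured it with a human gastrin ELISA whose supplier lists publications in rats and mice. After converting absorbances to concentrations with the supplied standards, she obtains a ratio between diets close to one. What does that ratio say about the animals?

Most people would put a confidence interval around the ratio and exclude large effects. Consider, though, how a reading arises:

reading ≈ aG + B.

Here G is true gastrin, a is the response to rodent hormone relative to the human standard, and B is serum background. A k-fold rise gives

observed ratio ≈ (akG + B)/(aG + B).

When aG is small beside B, even a substantial rise gives nearly one. A human spike is recovered whatever a is, and a cross-reacting B can dilute linearly. Those checks must therefore be joined by samples in which k is already known to be large.

Run serum from several rats with established hypergastrinaemia and matched normal rats. Calculate exp(mean ln high − mean ln normal), with a Welch interval on the logs. If separation is absent or strongly compressed, the diet comparison is uninformative. Switch to a radioimmunoassay validated for the species.

A human ELISA published for mice can miss established mouse hypergastrinaemia. That evidence covers one kit and the mechanism is unproven, so her controls must settle the matter for rats.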